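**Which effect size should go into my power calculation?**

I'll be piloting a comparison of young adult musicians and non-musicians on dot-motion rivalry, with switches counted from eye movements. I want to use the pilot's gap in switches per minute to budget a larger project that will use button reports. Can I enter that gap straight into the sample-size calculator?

Check the gap first, because your budget inherits its errors. At least one eye-movement detector reads high for slow switchers and low for fast ones, even while correlating strongly with reference counts.

In both pilot groups, plot detected rates against button reports and known replay reversals, from slow to fast. If points follow identity, use the gap. Only if the groups share one flattened line against each reference should you treat it as probably understated by the detector. Unequal or unknown errors could push it either way, so in that case confirm it independently before fixing recruitment.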